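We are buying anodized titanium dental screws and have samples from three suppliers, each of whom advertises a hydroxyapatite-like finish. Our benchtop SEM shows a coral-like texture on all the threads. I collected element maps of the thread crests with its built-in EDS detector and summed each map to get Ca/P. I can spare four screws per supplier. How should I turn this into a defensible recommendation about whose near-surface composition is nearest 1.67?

Use those spare screws to make polished cross-sections before you recommend anyone. A summed map is still a measurement of a rough, possibly layered surface from outside. Such readings can sit up to about 0.5 above sectional values. Because the difference depends on the coating, it could favor the wrong supplier, and neither longer mapping nor a common correction factor will fix it.

First, obtain thin-film diffraction patterns, asking for matching flat coupons if the threads are awkward. Save your maps, and keep all three suppliers in contention.

Cut the screws lengthwise through the center so that the cut is perpendicular to the coating. Mount them in conductive resin, grind, and polish with diamond followed by colloidal silica. Image the crests, measure the layers, and choose places where the outer edge has survived.

Work at 12 kV and 5,000–10,000×, borrowing another microscope if necessary. Run at least three separate line scans per supplier, preferably on different screws, from the metal straight out through the coating. Collect about three points per micrometer on thick coatings and ten on thin ones. Adjacent points overlap, so do not count them as replicates.

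On each profile, the outer layer begins where titanium declines and calcium and phosphorus flatten. It ends where both fall away into resin. Average the 2 µm just inside that surface, discarding resin and voids. Shorten the interval if it touches the titania-rich layer. For coatings around 1 µm thick, use 0.5 µm and accept some signal mixing.

Calculate each scan's Ca/P as mean calcium atomic percent divided by mean phosphorus atomic percent. Give each supplier's mean and spread beside the map values, since wet polishing may wash out soluble calcium salts.

Finally, compare the order with diffraction and test for carbonate by infrared spectroscopy. Carbonated apatite can exceed 1.67, and mixtures can match it accidentally. These checks matter because support for the sectional approach is still limited.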